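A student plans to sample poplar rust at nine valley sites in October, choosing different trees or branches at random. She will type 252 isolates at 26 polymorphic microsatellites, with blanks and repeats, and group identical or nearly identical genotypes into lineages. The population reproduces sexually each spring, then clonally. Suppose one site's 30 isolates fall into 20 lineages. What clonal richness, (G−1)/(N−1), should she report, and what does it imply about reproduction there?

The arithmetic uses this site's own sample, so I have G = 20 and N = 30, giving 19/29, or about 0.66. The scale runs from zero, when all isolates share a lineage, to one, when all differ. Before interpreting it, I want to check that the repeats are real clones.

Could sexual offspring be merged by mistake, or clones split by typing errors? Those errors would not necessarily cancel, but both should be small. With 26 polymorphic microsatellites, separate sexual offspring should usually differ at many loci, while a mutation or miscall changes one or two. Grouping near matches absorbs those small differences, and her repeats show where to set the threshold. Each wrong assignment moves the index by only about 0.03, and it would take ten false merges to explain away the clonality.

Could she simply have collected neighbouring pustules from one infection? That would depress richness, but choosing different trees or branches at random largely avoids it. Clones shared among branches are part of the population she is describing.

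Then I ask what the value will be compared with. Subtracting one does not fully cancel sample size, since larger samples find more repeats. That leaves her value intact, although sites with very different numbers of isolates should be rarefied to a common size before ranking them.

I would have her report a clonal richness of 0.66, with 20 lineages among 30 isolates. It indicates a genotypically diverse population with detectable clonal multiplication, as expected when spring sexual reproduction supplies many genotypes that then spread asexually until October. The index describes diversity in the sample, so it does not mean that 66% of reproduction is sexual, and the founding spores may have arrived from elsewhere.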